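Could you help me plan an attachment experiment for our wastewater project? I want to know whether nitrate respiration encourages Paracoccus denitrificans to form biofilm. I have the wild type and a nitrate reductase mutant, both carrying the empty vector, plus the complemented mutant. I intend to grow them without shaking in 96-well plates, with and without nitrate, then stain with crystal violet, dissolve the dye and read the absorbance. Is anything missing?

Add the wild type and mutant without any plasmid, and look at where the dye sits before you dissolve it. Nitrate may promote attachment mainly on the oxygen-poor bottom, while an empty vector can thicken the ring at the air–liquid interface. Dissolving both together can hide what would otherwise be a doubling.

1. Grow all five strains with and without nitrate, using 200 µL per flat-bottom well. Detachable strips are easiest to inspect. The plasmid-free pair tests the gene's role and shows whether the vector or its selection shifts the baseline.
2. Stain and dry the wells, then photograph them from the side and from below. Give the ring and bottom separate scores. If rings are modest and similar, ordinary whole-well extraction will do.
3. If rings dominate or differ between strains, place 50 µL of 30% acetic acid on the bottom without touching the walls. Cover for 15 minutes without shaking, then transfer all of it into 50 µL of solvent in a fresh plate.
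4. Dissolve the remaining wall stain in 250 µL for 15 minutes and transfer 100 µL.
5. Read both at 590 nm against identically processed blanks. Each amount is (absorbance − blank) × dilution factor × extraction volume, so use 2 × 50 for the bottom and 1 × 250 for the ring.
6. Compare nitrate responses between strains for bottom, ring and total. Choose the primary measure beforehand, which for your question would be the bottom.

The two-stage extraction is untested, so pilot it. It should clear the bottom while sparing the ring, and the fractions should add up to whole-well extractions of parallel wells. If it fails, quantify the bottom by imaging. Your vector may have no effect in Paracoccus, which the added strains will reveal. Finally, confirm complementation independently by measuring nitrite production.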